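Dissolving a sticky protein domain in buffer is meant to produce liquid droplets whose fusion can be watched. More protein ought to help, but concentrated samples can stall as tiny droplets and even look clearer, possibly because overly strong contacts halt growth.

Similarly, a greasy antibacterial peptide in an agar well can clear the surrounding bacteria at a low dose and leave no clear zone at a high one. Nobody knows why. The two cases share a shape: response climbs with loading, peaks and declines.

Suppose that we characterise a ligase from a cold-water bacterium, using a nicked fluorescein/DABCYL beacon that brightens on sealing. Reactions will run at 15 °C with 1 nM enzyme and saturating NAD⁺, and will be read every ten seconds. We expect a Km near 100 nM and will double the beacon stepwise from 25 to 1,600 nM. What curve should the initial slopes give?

Predicting a plateau assumes that more material never yields less response, which is unsafe when its molecules can interact with one another. Beacon concentration takes the place of protein or peptide loading, and the fluorescence slope that of cloudiness or zone width. We should therefore be prepared for a hump. An ordinary saturation fit would then understate Vmax and Km, while an inhibition fit could assign the enzyme a Ki that belongs to the readout.

A beacon assay can have a substrate ceiling of its own. One TAMRA/DABCYL beacon responds late and gives falling rates above about 300 nM, although sparse gel evidence shows no inhibition through 1,200 nM. Quenching between beacons is a possible cause. For our pairing, a ceiling is only a suspicion.

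Place eight points between 11 and 225 nM, even though they reach only about twice Km, and look for lags in extra wells at 300, 600 and 1,200 nM. If rates drop, ligate an end-labelled, quencher-free substrate across the range, stop early and measure product on a urea gel. Consider substrate inhibition only if those rates drop too.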